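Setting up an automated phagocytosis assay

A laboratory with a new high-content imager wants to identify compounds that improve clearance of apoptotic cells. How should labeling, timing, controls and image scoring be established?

I would start with macrophages eating pHrodo-labeled apoptotic Jurkat cells in 96-well imaging plates.

1. Induce apoptosis with 1 µM staurosporine for about three hours, aiming for mostly annexin V-positive, propidium iodide-negative cells. Wash thoroughly and label.
2. Seed 20,000 macrophages per well, stain with CellTracker and Hoechst, and pretreat with compounds for one hour.
3. Add three targets per macrophage. Pilot 15 to 120 minutes and choose roughly half-maximal uptake, leaving room for improvement.
4. Include vehicle, cytochalasin D, viable targets and, as an enhancer, overnight dexamethasone.
5. Score the percentage of macrophages containing bright targets, targets per macrophage and cell count. Check segmentation manually and aim for Z′ near 0.5.

Confirm hits with a pH-independent inside/outside stain, since altered acidification also changes pHrodo brightness.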